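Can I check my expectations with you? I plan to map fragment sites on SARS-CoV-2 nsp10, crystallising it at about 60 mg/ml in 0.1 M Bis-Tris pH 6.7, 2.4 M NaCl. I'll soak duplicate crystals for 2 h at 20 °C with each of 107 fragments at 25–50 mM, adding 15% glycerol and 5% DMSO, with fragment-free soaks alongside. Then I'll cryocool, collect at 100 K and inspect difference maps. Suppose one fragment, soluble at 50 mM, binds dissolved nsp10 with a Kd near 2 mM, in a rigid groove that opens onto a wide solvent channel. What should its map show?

Start with the occupancy you have to spare. At 25–50 mM and a Kd of 2 mM, the site should be about 93–96% filled. A crystal in a normal soaking drop will barely deplete the fragment, and two hours is ample for diffusion through wide channels. A rigid, open groove also gives little reason for the lattice to obstruct binding.

The additives are the first thing I would question. Your glycerol is about 2 M and your DMSO about 0.7 M, and both can sit in protein pockets. To bring occupancy down to half, they would have to weaken binding roughly 12- to 25-fold, which means a glycerol Kd of roughly 0.1–0.2 M in that very groove. That can happen at a well-suited site, but nothing here suggests one. A more ordinary two- or threefold weakening leaves about 80–90% occupancy, and your fragment-free soaks will reveal any ordered solvent there.

The mother liquor also differs from a typical binding buffer. The 2.4 M NaCl could screen a salt bridge or lower the fragment's solubility, and pH 6.7 could change its charge. However, salt tends to strengthen hydrophobic binding, and even 10 mM remaining in solution would give about 83% occupancy at the stated Kd. Finally, the fragment could wash out during a fragment-free cryoprotection step, but your glycerol is in the soak itself, so you can cool directly from that drop.

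Assuming the crystals keep diffracting well, you should see clear positive Fo–Fc density in the groove, shaped like the fragment, in both duplicates and absent from the fragment-free soaks. It should refine at high occupancy, roughly 0.7–1.0, with little protein movement beyond displaced waters and perhaps a side chain. A solvent-facing substituent may be less well defined, but an ordinary difference map should be enough to locate the fragment.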